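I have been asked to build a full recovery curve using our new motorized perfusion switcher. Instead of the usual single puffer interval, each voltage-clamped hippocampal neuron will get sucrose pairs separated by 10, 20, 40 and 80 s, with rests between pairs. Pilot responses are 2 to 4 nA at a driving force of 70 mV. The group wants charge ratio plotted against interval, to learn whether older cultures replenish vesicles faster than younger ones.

Faster solution exchange does not remove the osmotic shock. Sucrose can raise access resistance, leaving the next response with less driving force. If that rise varies with interval, my curve will mix pool recovery with changes in the recording. I should allow for about a doubling at 40 s, although that figure rests on little evidence and I need to measure it at every interval.

First, I will program a 5 mV hyperpolarizing step about 100 ms before every pulse. Dividing the step by the peak capacitive current gives the resistance. This matters most, because a rise that reverses during the rests would escape my usual opening and closing checks.

Second, I will set exclusion limits now, compensate where stable, and tabulate both resistances and their ratio by age and interval.

Third, I will calculate I × R for each response, using the uncompensated resistance. At 3 nA, 8 MΩ costs 24 mV of my 70 mV. For appreciable errors like that, I will convert every sample to I/(1 − I × R/V), with I as a magnitude and V as the nominal driving force. Only afterward will I subtract the steady state and integrate. This is a sensitivity check, since it assumes linear conductance and overlooks dendritic clamp errors and resistance changes within a pulse.

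Fourth, at each interval I will see whether recovery falls as first peak times resistance rise grows. If so, I will shrink the currents by partial block with a slowly dissociating antagonist and look for a higher ratio.

Fifth, I will record both ages under identical conditions and compare their resistance changes and amplitudes. If older neurons have larger currents, an equal rise could make them look slower.

I will label the curve as relative recovery of sucrose-evoked charge. To claim absolute refilling, I would also need complete depletion and no residual desensitization.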